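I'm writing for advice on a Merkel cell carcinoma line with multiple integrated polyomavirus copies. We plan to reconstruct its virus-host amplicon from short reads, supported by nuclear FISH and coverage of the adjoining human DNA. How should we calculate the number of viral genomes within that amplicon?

Coverage counts viral copies regardless of their arrangement. In HPV16 W12 subclones, virus-only arrays accompany virus-host arrays despite one breakpoint pair, one focus and matching flanking coverage. Your virus may behave differently, so check. Use fiber-FISH to distinguish spaced from continuous viral signals, including unflanked fibers. Estimate shares by Southern blot, since fiber tallies cannot supply them. Digest the sequenced passage separately with a non-cutter for episomes and a single-cutter yielding junction bands distinct from viral unit length. Give the amplicon only those bands' proportion of your total.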